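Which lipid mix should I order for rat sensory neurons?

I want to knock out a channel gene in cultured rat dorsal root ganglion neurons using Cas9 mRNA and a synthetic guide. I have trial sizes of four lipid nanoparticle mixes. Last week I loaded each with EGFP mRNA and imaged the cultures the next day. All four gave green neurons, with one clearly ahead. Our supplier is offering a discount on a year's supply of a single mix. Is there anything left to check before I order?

Most people would order the brightest mix, reasoning that its lead might narrow as editing approaches a ceiling but would still be a lead. Unfortunately, the order itself can change with the cargo. A mix that is several times brighter with EGFP can be much the poorer editor in the very same cells.

EGFP needs one short transcript to arrive. Editing needs a far longer transcript and a small guide working in one cell. Particles may package, protect or release these differently, although the mechanism is unsettled. Correcting for saturation won't help, because a ceiling only compresses differences.

Hold the order and compare editing first.

1. Keep all four mixes unless one is plainly toxic. If their compositions are similar, add something different, such as MC3 with a cationic cholesterol derivative.
2. Load each with Cas9 mRNA and the same chemically modified guide at 1:1 by mass.
3. Start at 125 ng total RNA per 20,000 cells in 100 µL, with at least three wells per mix. Add a lower dose to reveal differences that saturation would hide.
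4. Sequence the target after about two weeks, since neuronal indels can keep accumulating that long. Measure viability too.
5. At matched dose and time, divide each mix's mean indel fraction by that of your current favorite. A ratio above one favors the challenger.
6. Confirm the best editor with new particles and a new neuron preparation, and then buy. If its lead is within batch variation, decide on toxicity and price.
7. Compare again if you later change the cargo.

The evidence for such reversals is narrow and comes from human neurons, so it can't tell you how likely one is in rat cells. Your brightest mix may still win, but the images alone establish neither the direction nor the size of any editing difference.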